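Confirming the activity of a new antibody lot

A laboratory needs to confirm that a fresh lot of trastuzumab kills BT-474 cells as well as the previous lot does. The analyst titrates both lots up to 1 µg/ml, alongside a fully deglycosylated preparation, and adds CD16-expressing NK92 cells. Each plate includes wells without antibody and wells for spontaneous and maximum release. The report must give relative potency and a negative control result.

The usual approach takes deglycosylated antibody as the inactive control, and its flaw is that inactivity depends on the effector. Primary CD56+ cells respond to far less antibody than NK92 cells do. On antigen-rich targets, they can give a deglycosylated curve shifted roughly 200-fold rightward that reaches about 40% of parent lysis by 1 µg/ml. Subtracting such a curve removes real killing.

Here, however, the effectors are NK92 cells, with which deglycosylated trastuzumab is inactive over this range. The report makes no claim about donor cells, so the control is suitable and the ordinary analysis applies.

Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release). As on any plate, confirm that the negative control lies level with the antibody-free wells, and subtract this background. Fit a four-parameter logistic curve to each lot, and check that their slopes and plateaus agree. Divide the old lot's EC50 by the new lot's EC50 to obtain relative potency, and compare it with the laboratory's acceptance limits.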